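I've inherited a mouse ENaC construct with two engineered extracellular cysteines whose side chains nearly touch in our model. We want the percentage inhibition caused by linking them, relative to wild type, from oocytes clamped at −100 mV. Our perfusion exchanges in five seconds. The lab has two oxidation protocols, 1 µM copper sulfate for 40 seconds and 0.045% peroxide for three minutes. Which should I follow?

Either way, I'll be identifying a molecular event from the size of a response. Reagents often have more than one reaction available, and when two depress the same signal, the expected one collects all the credit. JNJ303 prolongs action potentials in zebrafish hearts while hardly touching its supposed potassium channel, probably by acting elsewhere. The larger response needn't be the truer one.

My expected reaction joins two thiols, but an oxidant could also attack them individually. Wild type wouldn't show that, so I'd overestimate the link.

Which reagent does this has to be known from experience. Peroxide can strongly inhibit mouse ENaC through one unpaired engineered cysteine, with no recovery in DTT, whereas brief, dilute copper can link the pair and leave controls uninhibited.

I'll start with copper, adding both single mutants because that knowledge comes from just one pair. After the 40-second pulse I'll wash, then give 10 mM DTT for a minute. If only the double changes, and stays changed until DTT arrives, I'll report that change in whole-cell current.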